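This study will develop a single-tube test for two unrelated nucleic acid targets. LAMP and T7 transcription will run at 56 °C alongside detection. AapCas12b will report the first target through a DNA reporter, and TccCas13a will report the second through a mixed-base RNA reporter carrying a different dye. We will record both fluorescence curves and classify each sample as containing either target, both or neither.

Two rising curves will not automatically count as two targets, because activated AapCas12b cuts many RNA reporters, though it spares poly(U). False signals appear in some laboratories but not others, so we will first run the complete mixture with each target alone and with none. If the Cas12b target raises RNA fluorescence, even with Cas13a omitted, we will adopt HheCas13a with poly(U), verify its one-pot signal and repeat these controls. TccCas13a would then serve only as an internal control for Cas12b-negative samples. If each target lights only its own channel, the original design stands.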